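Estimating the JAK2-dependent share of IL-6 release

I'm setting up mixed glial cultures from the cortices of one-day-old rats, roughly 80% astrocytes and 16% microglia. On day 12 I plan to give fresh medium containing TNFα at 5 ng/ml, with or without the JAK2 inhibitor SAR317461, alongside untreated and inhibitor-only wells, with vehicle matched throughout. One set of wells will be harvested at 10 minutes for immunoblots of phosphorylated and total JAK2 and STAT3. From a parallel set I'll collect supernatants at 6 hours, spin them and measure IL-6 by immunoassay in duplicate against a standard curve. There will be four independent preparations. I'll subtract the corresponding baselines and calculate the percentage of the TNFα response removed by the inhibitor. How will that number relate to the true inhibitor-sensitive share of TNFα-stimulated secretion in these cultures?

TNFα induces IL-6 transcription in glia, largely through NF-κB and MAP kinases, and the newly made protein is secreted over the following hours. The 6-hour supernatant therefore records cumulative output. Cell injury could distort that if the dose killed a substantial part of the culture, but 5 ng/ml is an ordinary stimulating concentration, and astrocytes and microglia tolerate it well over so short a period. They also hold little preformed IL-6, so a few dying cells would add very little.

Your untreated and inhibitor-only wells remove basal secretion and any effect of the drug on it, while the matched vehicle cancels solvent effects. The 10-minute blots show separately whether JAK2 and STAT3 phosphorylation is suppressed.

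Your percentage should therefore be a good estimate of the true inhibitor-sensitive share at that inhibitor concentration over 6 hours. Calculate it as 100 × [1 − (TNFα with inhibitor − inhibitor alone)/(TNFα alone − untreated)] within each preparation, and report the mean and confidence interval across the four.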